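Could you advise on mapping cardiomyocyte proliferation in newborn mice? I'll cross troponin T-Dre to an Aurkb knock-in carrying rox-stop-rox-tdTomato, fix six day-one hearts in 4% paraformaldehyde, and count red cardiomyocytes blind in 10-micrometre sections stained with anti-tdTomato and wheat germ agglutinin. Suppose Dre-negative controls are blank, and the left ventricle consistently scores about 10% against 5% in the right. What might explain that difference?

The red signal requires two events: Dre must remove the stop cassette in a troponin T-expressing cell, and the Aurkb locus must then be transcribed. Excision is permanent, but tdTomato production still depends on Aurkb activity. Because the protein is stable, red cells are those cycling now or recently, including their daughters. Blank Dre-negative hearts exclude appreciable cassette leak and background staining.

Aurkb is also expressed in cells that replicate their DNA or become binucleate without dividing, so red cells could appear with no proliferation at all. To explain the whole gap, however, about half of the labelled left ventricular cells would have to be undergoing such cycles, with almost none on the right. At day one, mouse cardiomyocytes are overwhelmingly mononucleate and diploid, and the main wave of binucleation comes several days later. Much of the label also reflects late fetal cycles, which normally end in division. This is likely a minor contribution here, though it would be serious in week-old hearts.

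Unequal recombination could also produce a regional difference, but it would have to be about half as efficient on the right. Troponin T is strongly expressed in both ventricles from early development, giving a constitutive Dre ample time to act, so a deficit that large is unlikely.

The likeliest explanation is that left ventricular cardiomyocytes really are more proliferative around birth, with about twice the fraction recently in cycle. This fits the diverging growth of the chambers as left-sided workload rises and pulmonary resistance falls, although differences established before birth may contribute, given the persistence of tdTomato. The counts do not establish that cause or an absolute division rate. A short EdU pulse would show whether the difference is still present at day one, and nuclear counts in dissociated red cells would check the contribution from binucleation.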